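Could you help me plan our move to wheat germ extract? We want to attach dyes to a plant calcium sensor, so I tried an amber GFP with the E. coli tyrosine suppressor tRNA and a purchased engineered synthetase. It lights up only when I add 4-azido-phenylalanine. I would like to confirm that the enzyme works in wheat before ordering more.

Hold the order until you have tried leaving out just the enzyme. In tobacco lysate, this analogue and tRNA can yield reporter unaided, apparently through host synthetases, so analogue dependence can flatter an inactive preparation. That evidence is slim, and wheat needs its own check.

Run replicates with and without synthetase, keeping everything else identical. Divide their difference by the blank-corrected signal from GFP lacking the amber codon. Reorder if the gain is consistent. If both approach that reference, reduce the analogue or tRNA and compare again before judging.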